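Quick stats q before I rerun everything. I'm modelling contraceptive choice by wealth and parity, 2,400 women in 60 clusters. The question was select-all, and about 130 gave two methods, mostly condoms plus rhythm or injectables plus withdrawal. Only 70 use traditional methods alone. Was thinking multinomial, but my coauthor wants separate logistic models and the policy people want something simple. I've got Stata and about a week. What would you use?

I'd use a multinomial model with three categories: no method, traditional only and any modern. Assign dual users to their most effective method, which is the usual convention, so both of your common combinations count as modern. With only 70 traditional-only users, that equation can support roughly seven parameters, so use wealth tertiles and three parity groups, add age, and skip interactions.

- Declare the design with `svyset cluster [pw=weight], strata(stratum)`, omitting weights or strata if you have none. Sixty clusters is enough for reliable standard errors.
- Cross-tabulate the outcome against wealth and parity first, and merge groups with empty or tiny cells. Women with no children are a likely trouble spot.
- Fit `svy: mlogit method i.wealth3 i.parity3 age, baseoutcome(0)`, with non-use coded 0.
- Run `margins wealth3, vce(unconditional)` and `marginsplot`, then repeat for parity. Give the policy people these adjusted percentages, since relative risk ratios are easily misread.

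Your coauthor's separate logistic models are better if the question is who uses each particular method, because a woman can then count as both a condom and a rhythm user. They also suit an interest in any traditional use, where you would have up to about 200 users. The drawback is that the outcomes overlap, so the percentages won't sum to 100. I'd put any-modern and any-traditional models in a supplement, which also shows whether your rule for dual users matters.

If choice among modern methods is the real interest, split that category into short-acting and long-acting or permanent, provided the counts allow. If the traditional-only estimates are too unstable, fall back on one logistic model of modern use versus everything else, and report traditional use descriptively.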